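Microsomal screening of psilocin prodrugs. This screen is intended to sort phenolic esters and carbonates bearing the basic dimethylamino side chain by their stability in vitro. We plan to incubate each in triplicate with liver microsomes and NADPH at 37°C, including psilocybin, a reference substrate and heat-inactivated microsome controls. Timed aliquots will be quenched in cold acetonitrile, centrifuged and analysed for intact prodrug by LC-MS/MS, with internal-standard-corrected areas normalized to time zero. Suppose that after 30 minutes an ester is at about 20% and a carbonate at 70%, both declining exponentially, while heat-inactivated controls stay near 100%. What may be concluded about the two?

Let's start with what this assay was built for: reasonably soluble drugs that are stable in buffer and disappear mainly through NADPH-dependent oxidation. Our phenolic esters and carbonates might instead hydrolyse spontaneously, in the incubation or after quenching. To explain these curves, that would have to remove a large share of the compound, yet the heat-inactivated controls stay near 100%. We can therefore attribute the loss to heat-sensitive microsomal activity.

Next we ask which activity. Microsomes contain carboxylesterases that need no NADPH, and heating disables those along with the oxidative enzymes. Hydrolysis is a likely route, but the side chain can also be oxidized. Either counts as instability, so our ranking survives, although disappearance alone does not establish psilocin release.

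Could we simply be detecting the compounds poorly? The dimethylamino group protonates readily and should give good positive electrospray signals. Each compound is also compared with its own time zero, so differences in response cancel. Poor detection would hardly produce a smooth fivefold fall only with active microsomes.

Now we put numbers on the curves. The ester gives k = −ln(0.20)/30, about 0.054 per minute, and a half-life of about 13 minutes. The carbonate gives about 0.012 per minute and roughly 58 minutes, an extrapolation beyond the 30-minute reading. We may conclude that both are enzymatically consumed and that this carbonate is about four to five times more stable than this ester under these conditions. Assigning the route would take incubations without NADPH and measurement of psilocin, but the stability ranking stands.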